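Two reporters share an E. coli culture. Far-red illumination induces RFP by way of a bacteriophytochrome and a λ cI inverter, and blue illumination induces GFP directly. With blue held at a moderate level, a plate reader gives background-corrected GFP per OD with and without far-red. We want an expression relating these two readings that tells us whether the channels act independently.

Start by assigning cI to each state: it is high when RFP is off and low when RFP is on. Let G be unperturbed GFP, s the fraction surviving high cI, and b the fraction surviving RFP burden. Then, approximately, P(off) = Gs and P(on) = Gb, so R = P(on)/P(off) = b/s.

Assuming that no designed cI target means s = 1 forces R ≤ 1. But cI can suppress unconnected circuits, so R > 1 suggests suppression, while R = 1 permits cancellation. Evidence is limited, so repeat without the inverter. Losing the far-red dependence implicates it, although burden also changes.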